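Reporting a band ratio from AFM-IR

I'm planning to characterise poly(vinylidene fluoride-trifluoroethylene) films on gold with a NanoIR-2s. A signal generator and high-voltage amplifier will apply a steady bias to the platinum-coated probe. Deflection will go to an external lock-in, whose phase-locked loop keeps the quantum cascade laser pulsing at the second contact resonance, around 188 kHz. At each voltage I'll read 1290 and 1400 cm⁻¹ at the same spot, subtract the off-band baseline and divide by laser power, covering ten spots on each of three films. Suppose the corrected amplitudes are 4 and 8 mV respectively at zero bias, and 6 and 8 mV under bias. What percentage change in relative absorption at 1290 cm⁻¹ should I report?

The ratio goes from 4/8 to 6/8, so I need to ask whether anything besides absorption could move it that far.

I'll start with the amplifier, biased probe and external tracking loop. Besides applying a field, the bias pulls the tip towards the gold, which can change contact stiffness, damping and therefore sensitivity. The loop follows the frequency shift, and any remaining gain change multiplies both bands equally, because both are read at the same spot, voltage and resonance. The electronics cannot tell which wavenumber produced the oscillation. A steady bias supplies essentially no drive at 188 kHz, and constant pickup is largely removed with the baseline. To fake this result, something would have to add 2 mV at 1290 cm⁻¹ while adding nothing at 1400 cm⁻¹ or off band, which seems very unlikely.

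Then I consider the platinum and gold, which do more than serve as electrodes. They concentrate the infrared field and orient it mainly normal to the film. That weights the bands by orientation, but the enhancement is broad, and a slight change in the contact should affect two such nearby wavenumbers almost equally. It would not favour one by half.

Finally, I wonder whether the field changes the reference band itself. The 1400 cm⁻¹ band is mainly CH2 wagging, polarised along the chain, whereas 1290 cm⁻¹ has a strong symmetric CF2 contribution along the polar axis. Rotating dipoles about the chain should change the latter and largely spare the former, which fits the steady 8 mV.

I would report a 50% increase in relative absorption at 1290 cm⁻¹, normalised to 1400 cm⁻¹, with the ratio rising from 0.50 to 0.75. That is consistent with dipoles aligning towards the film normal under bias.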